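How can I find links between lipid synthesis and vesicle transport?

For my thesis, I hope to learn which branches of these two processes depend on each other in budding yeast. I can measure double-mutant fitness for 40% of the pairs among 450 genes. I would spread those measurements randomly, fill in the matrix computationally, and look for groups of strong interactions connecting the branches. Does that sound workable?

Your links will rest largely on predictions, so settle the layout first. With half or more unmeasured, a random gene panel crossed against everything can beat scattered measurements. That is true of computationally masked yeast secretory scores, though not in every lab's hands.

Pencil in 100 panel genes. Then blank out 60% of a similar, well-filled map under each layout, impute, and correlate with the withheld values over 30 draws. Keep the panel if it regularly does better, switch to scattering if worse, and otherwise go by price.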